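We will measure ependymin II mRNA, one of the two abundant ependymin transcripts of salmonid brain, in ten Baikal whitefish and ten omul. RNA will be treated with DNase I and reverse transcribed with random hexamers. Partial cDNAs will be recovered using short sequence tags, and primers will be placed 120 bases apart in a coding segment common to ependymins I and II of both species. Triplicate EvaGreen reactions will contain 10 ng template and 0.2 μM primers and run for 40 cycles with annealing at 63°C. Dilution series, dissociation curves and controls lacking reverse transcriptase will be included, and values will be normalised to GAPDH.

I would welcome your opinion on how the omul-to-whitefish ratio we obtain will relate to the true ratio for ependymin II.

Your ratio will describe ependymins I and II combined, and it need not match the ratio for ependymin II.

The primers sit in a segment shared by both transcripts, so both will amplify, and EvaGreen reports their sum. Because ependymin I is also abundant, its contribution is substantial. The result will be an average of the two true ratios, weighted by each transcript's share in whitefish. For example, if they are equally abundant in whitefish and only II doubles in omul, you will measure 1.5-fold. Opposite changes could cancel, and a change in I alone could be credited to II. The ratios agree only if both transcripts change in proportion.

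The planned controls will not reliably expose this, since similar products of equal length can give one melting peak and an excellent dilution series.

I recommend placing the primers' 3′ ends on positions that distinguish II from I but are identical between species, then confirming specificity against cloned templates of each. Otherwise, report the measurement as total ependymin mRNA.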